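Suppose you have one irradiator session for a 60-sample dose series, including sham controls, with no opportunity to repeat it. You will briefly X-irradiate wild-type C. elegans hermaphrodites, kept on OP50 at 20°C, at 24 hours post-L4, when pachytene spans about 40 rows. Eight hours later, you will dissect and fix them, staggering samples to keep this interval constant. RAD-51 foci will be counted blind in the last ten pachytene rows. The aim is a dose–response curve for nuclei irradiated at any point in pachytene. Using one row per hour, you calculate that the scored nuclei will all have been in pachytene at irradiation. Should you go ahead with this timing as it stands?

I'll number pachytene from row 1 to row 40, so I am scoring rows 31 to 40. At one row per hour, those nuclei were in about rows 23 to 32 when irradiated, comfortably inside pachytene.

The speed is only approximate, so how wrong could it be? For a nucleus in row 31 to have been outside pachytene eight hours earlier, it would have to travel nearly four rows per hour. Even at twice the assumed speed, my cohort starts in rows 15 to 24. If irradiation slows progression, it starts closer to the scoring zone and still qualifies. Variation of a few rows between gonads cannot use up that margin, and nuclei arrested in the mitotic zone are much too distal to arrive.

Some nuclei will move into diplotene before fixation, and the earliest pachytene nuclei will not reach my window. That would matter if I needed to represent every substage, but I read the aim as accepting any nucleus that was in pachytene at exposure.

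Other nuclei will be lost to apoptosis, which occurs in late pachytene and increases with dose. Meanwhile, repair will remove some foci. Both could bend the curve, so I cannot equate my counts with the initial number of breaks. However, both are part of the wild-type response, and RAD-51 foci in the nuclei present at eight hours remain a meaningful endpoint. Could removal of nuclei pull earlier ones into the window? It would have to draw them through more than twenty additional rows, which is implausible over this interval.

The shams account for endogenous meiotic foci, which are mostly gone by late pachytene anyway. Brief exposure and staggered dissection give every sample the same repair time, and blind counting deals with scorer expectation.

Even with only one session, I see very little risk of scoring nuclei irradiated before pachytene. I would go ahead with the timing as it stands.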